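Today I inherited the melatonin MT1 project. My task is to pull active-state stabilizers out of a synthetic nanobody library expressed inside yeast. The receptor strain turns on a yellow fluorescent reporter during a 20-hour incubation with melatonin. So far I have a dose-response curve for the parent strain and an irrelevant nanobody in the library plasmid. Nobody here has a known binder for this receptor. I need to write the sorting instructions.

With no benchmark, I cannot justify choosing one direction. Competition for the G protein pocket would dim a cell, but a stabilizer present during receptor synthesis might also bring more receptor to the surface. Below saturation, these effects roughly multiply. Some pairs lose signal, while others gain twofold to more than tenfold with agonist and stay normal without it. Chaperoning is only the likely explanation, and I do not know whether it applies to MT1.

My instructions will be to stimulate with maximal melatonin and save the bright and dim tails in separate tubes, using the irrelevant nanobody as the reference. The bright pool then gets a sort without melatonin, keeping baseline cells to remove constitutive activators.

I will retransform clones from both pools and calculate background-subtracted ratios to control at zero and maximal agonist. For enhancers, I want a reproducible gain of about twofold with unchanged baseline, and I will check for matching surface gains. Clones from either pool need an unrelated-receptor control and an agonist-affinity shift before becoming my benchmarks.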